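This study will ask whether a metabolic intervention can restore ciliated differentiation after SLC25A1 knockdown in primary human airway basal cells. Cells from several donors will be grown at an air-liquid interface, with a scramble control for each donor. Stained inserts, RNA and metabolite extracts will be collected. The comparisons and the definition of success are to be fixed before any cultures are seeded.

**Intervention.** Knockdown cells will receive SLC13A5 or empty vector, each with or without citrate in the medium. The transporter is included because basal cells express very little of their own. We will verify that the combination increases intracellular citrate.

**Primary comparison.** Ciliated area and FOXJ1 mRNA at about three weeks will be compared, within donors, between knockdown cells given both components and those given neither. Scramble cultures will define the normal level. We expect the combination to close part of the gap and the transporter alone to close none of it.

**Excluded surrogate.** Total acetyl-CoA will not count toward success. ACSS2 overexpression elevates it in basal cells, yet ACSS2 with acetate deepens the ciliation defect caused by this knockdown. The acetate route will therefore not serve as our rescue.

**Specificity.** Wild-type SLC25A1 and transport-dead R282H will be re-expressed at similar protein levels, with recovery expected only from the wild type.

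**Decision rule.** We will declare metabolic rescue if intracellular citrate rises and both differentiation measures improve, even if they remain below scramble.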